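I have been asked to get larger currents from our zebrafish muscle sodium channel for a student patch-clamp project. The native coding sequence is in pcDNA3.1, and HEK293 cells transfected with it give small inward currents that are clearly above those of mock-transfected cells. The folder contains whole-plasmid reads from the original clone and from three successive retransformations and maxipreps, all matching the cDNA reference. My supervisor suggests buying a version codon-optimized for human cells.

Before ordering, I should think about whether this gene needs special handling. Some long sodium channel genes delete or rearrange in E. coli, and routine optimization can leave them unstable. In that situation I would have the gene rebuilt with codons as far from the original as possible, keeping the protein the same. The warning signs would be short inserts, inconsistent digests or sequences that change on regrowth.

Our folder answers that question. This plasmid has gone through bacteria repeatedly and come out intact each time. Plenty of sodium channel genes propagate well, and this is evidently one of them. Small currents alone are no evidence of rearrangement. What I need is better expression, which is the purpose of ordinary optimization, so I will follow my supervisor's suggestion.

First, I will submit the verified coding sequence to the supplier's human optimization tool, keeping a Kozak context at the start and excluding the restriction sites I need for cloning.

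Second, I will translate the proposed design and align it with our protein to confirm that every residue is retained.

Third, I will have it placed in the same vector, so that the coding sequence is the only thing that changes.

Fourth, I will grow it as we normally do, then digest and fully sequence the preparation intended for transfection. Any new DNA sequence deserves that routine check.

Fifth, I will transfect equal amounts of the old and new plasmids in parallel, with a fluorescent marker and a mock control. I will divide peak current by cell capacitance and compare the groups over several transfections.

Optimization may not raise the current, since folding or delivery to the membrane could be limiting. The parallel recordings will tell me which plasmid to give the student.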